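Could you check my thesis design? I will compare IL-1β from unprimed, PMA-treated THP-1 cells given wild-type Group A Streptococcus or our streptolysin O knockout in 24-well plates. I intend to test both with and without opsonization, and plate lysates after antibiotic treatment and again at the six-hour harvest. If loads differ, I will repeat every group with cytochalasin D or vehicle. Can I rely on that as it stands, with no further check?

Yes, testing both serum conditions will show whether opsonization changes your answer. That matters in your cells, where serum largely erases the IL-1β shortfall of at least one such knockout while boosting its already greater ingestion. And yes, if early and late counts agree between strains, you can report release at comparable live load.

The cytochalasin experiment needs one addition, which is evidence that the drug stopped entry. Plate antibiotic-protected bacteria from drug and vehicle wells for both strains, opsonized and unopsonized. Otherwise, steady IL-1β could simply mean that the block failed.

Once the block is confirmed, steady IL-1β means you should not explain the result by uptake. That is a realistic outcome, since LPS-primed mouse macrophages need not ingest unopsonized Group A Streptococcus to release the cytokine. Reduced IL-1β makes ingestion a credible part of the explanation, though it won't tell you how stimulatory each bacterium is.

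Keep your design, and reserve plating wells in every cytochalasin and vehicle group.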